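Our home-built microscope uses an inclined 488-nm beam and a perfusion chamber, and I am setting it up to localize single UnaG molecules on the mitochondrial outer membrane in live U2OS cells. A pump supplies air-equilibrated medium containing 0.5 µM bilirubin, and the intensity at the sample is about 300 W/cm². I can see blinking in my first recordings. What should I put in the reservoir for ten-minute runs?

**Best answer:** Use an oxygen-scavenging medium and keep the bilirubin. Aerated perfusion sounds good for both cells and blinking, but the beam angle does not change the chemistry. Oxygen speeds the photo-oxidation that darkens UnaG, costing you photons, and sustained light this strong can halt movement inside cells. With scavenger, molecules stay on about five times longer and still recover by binding new bilirubin.

Make up phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose. Immediately before each run, mix in 560 µg/mL glucose oxidase, 400 µg/mL catalase and your 0.5 µM bilirubin. Cover the reservoir and use tubing with low gas permeability. If spots crowd together, reduce the bilirubin, since letting air in sacrifices brightness. Switch back to growth medium afterwards.

This mixture also protects cells, but the support for hours of survival is limited to Cos7 under epi-illumination. In your chamber, compare photon counts with and without enzymes, then follow exposed and unexposed cells for movement, shape and viability. Mitochondria need oxygen to respire, so this buffer may not suit questions about their function.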